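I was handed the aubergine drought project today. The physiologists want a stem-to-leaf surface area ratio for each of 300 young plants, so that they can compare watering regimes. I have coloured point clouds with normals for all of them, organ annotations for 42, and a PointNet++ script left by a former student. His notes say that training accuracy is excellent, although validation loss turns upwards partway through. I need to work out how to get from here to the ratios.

Every stem point mistaken for leaf lowers my numerator and raises my denominator, so segmentation comes first. That rising loss suggests overfitting.

I would normally jitter coordinates by less than a stem's width, but that probably leaves the plants just as easy to memorise. Smearing them by 4-11% of their height could be worth about fifteen points of stem F1. I must not reject settings because they look awful.

I'll hold back validation and test plants, scale to unit height and store the normals first, since recomputing them after heavy noise might hurt. Each training load gets new, independent Gaussian offsets on the coordinates only, with clipping off. I'll run standard deviations of 0, 0.02, 0.04, 0.08 and 0.12 with several seeds, going further if validation stem F1 keeps improving. Then I'll take a plateau value and see whether the upturn in loss has gone.

This isn't well established across crops, so I'll check the test plants' ratios against those from manual labels. All areas will come from the original, clean clouds.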